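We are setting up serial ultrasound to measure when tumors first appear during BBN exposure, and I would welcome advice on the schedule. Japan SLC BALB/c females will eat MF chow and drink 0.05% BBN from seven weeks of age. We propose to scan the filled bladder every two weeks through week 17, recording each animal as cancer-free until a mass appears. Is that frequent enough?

Where you look matters more than how often. Expect over four-fifths of evaluable mice to develop renal pelvis or ureter cancer, and fewer than a fifth to develop bladder cancer. An animal with clear bladder scans can therefore have invasive disease.

Add both kidneys to each scan, remembering that a dilated pelvis does not prove malignancy. Start with a small pilot on unchanged chow, logging weight and drinking, and allow for up to a third dying unexpectedly. At decline, death or week 17, section the bladder, both pelves and the full length of both ureters, since tumors are often one-sided. Calculate incidence twice, with unexaminable mice counted as negative and then as positive.

Why do the tumors favor the upper tract? Nobody knows yet. Diet matters, because purified AIN-93G without added alanine nearly eliminates them through week 17, although bladder cancer still occurs. It also alters gut bacteria and dampens upper tract inflammatory gene expression, but neither change is a proven cause of the protection.

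If pilot histology confirms the pattern, make this an upper tract imaging project. To time bladder tumors, scan C57BL/6J males.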